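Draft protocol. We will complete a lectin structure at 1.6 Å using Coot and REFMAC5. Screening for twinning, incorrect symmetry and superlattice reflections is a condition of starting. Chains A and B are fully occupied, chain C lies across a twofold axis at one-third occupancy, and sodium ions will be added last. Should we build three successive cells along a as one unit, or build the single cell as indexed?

Comments. Twinning is the obvious fear, but your entry screen already deals with it.

The choice turns on chain C, which shares space with an alternative version of itself. A measurement averaged over mutually exclusive arrangements shows them all at once, and no display threshold pulls them apart. In the single cell, C and its mate are superimposed at a third of normal density, so you could easily give C its mate's side chains or mistake them for waters. Take the first route.

1. Triple a, so that successive sites hold C, its mate and a vacancy. Check that the space-group operators reproduce this packing without clashes.
2. Include three translated copies of A and B, and C once, all at full occupancy.
3. Reindex as (3h, k, l). Extend the free-R flags to unmeasured reflections, preserving existing assignments, so that REFMAC5 fills in calculated terms and separates the densities.
4. Correct C and one copy of each ordered chain. Every round, regenerate the duplicates, refine with NCS restraints and validate geometry, since the fit will look misleadingly good.
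5. Collapse to the true cell with C and its solvent at 0.33, refine once against the original data, check R-free and difference density, and deposit that model.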